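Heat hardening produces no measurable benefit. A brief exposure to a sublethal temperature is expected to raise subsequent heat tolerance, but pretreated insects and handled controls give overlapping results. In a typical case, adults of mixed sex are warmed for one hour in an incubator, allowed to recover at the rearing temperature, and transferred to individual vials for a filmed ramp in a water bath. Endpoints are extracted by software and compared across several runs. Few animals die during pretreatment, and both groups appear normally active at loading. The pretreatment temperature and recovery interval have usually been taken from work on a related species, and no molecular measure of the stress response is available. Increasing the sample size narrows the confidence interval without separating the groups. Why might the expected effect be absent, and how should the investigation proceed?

Most likely, the borrowed pretreatment is too mild or mistimed for this species, although the assay could also be hiding a real benefit. Further replication is unlikely to help. The causes worth testing, in order, are these.

1. The dose is insufficient. Vials warm slowly in air, so an hour in an incubator can mean much less at the target temperature. Log the temperature inside a vial, pretreat in a water bath, and try one-hour exposures about 3, 5 and 7 °C below control CTmax. Aim for the hottest that leaves at least 90% alive and normally active a day later.

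2. The recovery interval misses the response. Protection can fade within hours, while early testing can catch residual injury. Compare 1, 2, 6 and 24 hours, with food, water and time-matched controls.

3. The ramp obscures the difference. Controls can harden during slow heating, and CTmax often shifts by less than 1 °C even when survival improves substantially. Try 0.5 °C/min, or a constant temperature that knocks controls down in 15 to 30 minutes.

4. The software scores the wrong event. Last movement can reflect twitches, bubbles or bath vibration long after coordination is lost, inflating CTmax in both groups. Score knockdown by eye, blind to treatment, and film a dead insect through the whole ramp to reveal false movement and set the noise threshold. Check the constant-temperature assay separately, since the same settings can score early there and late on a ramp.

5. Sex, age or run differences dilute the effect. Standardise age, balance treatments within runs, and include run and a treatment by sex interaction in the analysis.

Begin by rescoring about 20 existing recordings per group and logging one mock pretreatment, since neither needs new animals. Then screen temperatures and recovery times using the constant-temperature assay, and confirm the best combination in a fresh cohort. A benefit there that disappears on the ramp implicates the assay.

If nothing separates the groups, measure survival 24 hours after a challenge that kills about half the controls, adding Hsp70 qPCR if it becomes available. Some species harden very little, and a narrow interval around zero across these conditions is a reportable result.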